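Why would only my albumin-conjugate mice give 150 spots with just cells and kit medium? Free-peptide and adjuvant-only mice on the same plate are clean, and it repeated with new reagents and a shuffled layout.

My best bet is that those mice have T cells against the albumin carrier and are meeting it again in the medium. If you conjugated to BSA, any FBS or BSA turns your negative control into a recall well. Even serum-free media often contain bovine or human albumin, so ask the supplier. Ovalbumin-primed cells may also react to kit medium, though the reason is uncertain. Your clean groups and repeat make a technical fault unlikely, but don't clear the medium, since those mice never saw the carrier.

The other candidate is continuing activation from the immunization, which is likelier if you harvested within a week or so of boosting or used a depot adjuvant.

To separate them, wash conjugate and control cells well and split each mouse's cells among these, in triplicate, for up to 24 hours:

- Use kit medium to reproduce the background.
- Use RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics, but no serum or substitute, to remove foreign albumin.
- Add unconjugated carrier at 10 to 100 µg/mL to that RPMI.

Run each with no peptide, irrelevant peptide and matching peptide, plus ConA to confirm the cells still respond. If they respond poorly in RPMI, check viability and add 0.5 to 1% normal mouse serum and 50 µM 2-mercaptoethanol.

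If the background disappears in RPMI while the peptide response survives, switch medium for all groups. If it returns with carrier, keep foreign albumin out of the harvest, blocking and freezing solutions too. For future immunizations, KLH avoids priming against albumin.

If spots persist in cells never exposed to foreign albumin during handling, continuing activation is more plausible, so harvest two to three weeks after boosting. Meanwhile, treat small peptide responses above that background cautiously.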